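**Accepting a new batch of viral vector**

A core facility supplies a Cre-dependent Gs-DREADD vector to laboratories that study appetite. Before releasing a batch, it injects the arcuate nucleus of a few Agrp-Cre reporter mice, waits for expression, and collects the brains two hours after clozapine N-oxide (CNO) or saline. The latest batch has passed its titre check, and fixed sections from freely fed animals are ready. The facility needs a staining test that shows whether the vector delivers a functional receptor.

A stained nucleus records one particular signalling event, and receptors differ in which events they trigger. Gs raises cyclic AMP, leading to phosphorylation of the transcription factor CREB. Although CREB helps regulate Fos, AgRP neurons can accumulate phosphorylated CREB (pCREB) and drive days of feeding with no detectable gain in c-fos. Gq receptors produce the reverse staining pattern. A standard c-fos test could therefore condemn a good Gs vector.

Base batch release on pCREB:

1. Stain for pCREB, the reporter and the receptor's tag, whose native fluorescence may be invisible.
2. For each mouse, divide the number of pCREB-positive reporter cells by the total number of reporter cells, and multiply by 100.
3. Require an increase over both saline-treated mice and reporter-only mice given CNO.
4. Confirm that the stain works in tissue from mice fasted for 20 hours.

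The evidence for this separation of markers is limited, and other constructs or expression levels may behave differently. Record both markers while establishing the assay, but never reject a batch for absent c-fos.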